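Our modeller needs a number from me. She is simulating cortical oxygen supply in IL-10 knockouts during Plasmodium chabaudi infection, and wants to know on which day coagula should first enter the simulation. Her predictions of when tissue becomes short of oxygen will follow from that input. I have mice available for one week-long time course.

Normally I'd stain perfused sections and take the first positive day, but that risks starting her simulation late. These mice have transient, circulating brain coagula on day 3, when such staining is still indecisive. Skipping the flush might not help, since a slice could miss rare events anyway.

I need to watch the vessels, using fluorescent fibrinogen and two-photon recordings of 15–45 minutes through thinned skull under anaesthesia. I'll image infected and uninfected mice from day 1, and give her the first day of excess coagula as superficial cortical onset.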